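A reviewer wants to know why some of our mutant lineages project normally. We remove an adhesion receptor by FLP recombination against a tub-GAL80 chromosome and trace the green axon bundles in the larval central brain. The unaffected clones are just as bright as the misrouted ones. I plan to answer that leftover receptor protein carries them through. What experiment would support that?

You need to show that those lineages actually lost the wild-type allele. A neuroblast in this region can silence GAL80 and found an equally bright, heterozygous lineage, which mimics protein perdurance.

Place a ubiquitous red marker that does not depend on GAL4 on the GAL80 arm, distal to the FRT. Have someone score it blind to projection pattern, keep only clones that lost it, and report the tally of both kinds. Also compare clones per lobe with and without induction to gauge background. Leftover receptor becomes a reasonable explanation if marker-negative clones still project correctly.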